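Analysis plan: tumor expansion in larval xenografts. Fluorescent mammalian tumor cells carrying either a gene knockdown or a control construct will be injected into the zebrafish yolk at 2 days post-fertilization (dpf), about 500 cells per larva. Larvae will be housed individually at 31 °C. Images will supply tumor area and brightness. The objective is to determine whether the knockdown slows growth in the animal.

Yolk grafts may expand, hold steady, or shrink, even when the same cells thrive at other sites. They can also reverse course. B16 mouse melanoma can approach double its starting burden by day 3, then fall sharply at 5 to 6 dpf. Dexamethasone prevents that fall, suggesting host immunity. A single endpoint could therefore mistake loss for slow growth. Because this pattern comes from one model and laboratories disagree, we will establish our own curve.

1. We will pilot yolk against the perivitelline space with identical cells and temperature.
2. We will image daily, recording larval age and time since injection.
3. Burden, B, will be projected area × mean fluorescence intensity, summed over all tumor sites and checked for proportionality to known cell numbers. We will plot 100 × B(t)/B(0).
4. If the pilot peaks, we will fix that day and compare groups on net growth, B(peak)/B(0), and persistence, B(final)/B(peak). Otherwise, we will use B(final)/B(0).
5. Any drop will prompt a comparison of vehicle with a tolerated dexamethasone dose.
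6. Distant foci will be counted separately.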